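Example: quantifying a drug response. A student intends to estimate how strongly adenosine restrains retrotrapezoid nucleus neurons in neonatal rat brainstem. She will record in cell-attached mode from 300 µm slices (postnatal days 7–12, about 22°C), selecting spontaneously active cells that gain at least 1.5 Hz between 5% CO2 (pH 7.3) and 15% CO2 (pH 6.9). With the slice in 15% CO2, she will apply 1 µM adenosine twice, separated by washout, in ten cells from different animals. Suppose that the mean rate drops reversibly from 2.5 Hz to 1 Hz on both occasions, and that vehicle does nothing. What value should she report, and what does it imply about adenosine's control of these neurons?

She should report that 1 µM adenosine reduces firing by 1.5 Hz, or 60%, in 15% CO2, since (2.5 − 1)/2.5 = 0.6. This implies that adenosine can strongly and reversibly restrain these CO2-sensitive neurons even while they are being stimulated by hypercapnia.

Cell-attached recording leaves the cell's contents intact, so rundown from dialysis is not a concern. One might wonder whether firing simply fades during prolonged acidosis, or whether selecting responsive cells makes a later fall likely by chance. Neither would produce a drop that recovers on washout, recurs with a second application and is absent with vehicle. The inhibition can therefore be attributed to adenosine.

For the summary, she should average the two applications within each cell and give the mean change with its confidence interval, using n = 10 because each cell comes from a different animal. The figure describes applied adenosine in neonatal slices at about 22°C, where it removes more than half of the neurons' hypercapnic firing without silencing the population.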